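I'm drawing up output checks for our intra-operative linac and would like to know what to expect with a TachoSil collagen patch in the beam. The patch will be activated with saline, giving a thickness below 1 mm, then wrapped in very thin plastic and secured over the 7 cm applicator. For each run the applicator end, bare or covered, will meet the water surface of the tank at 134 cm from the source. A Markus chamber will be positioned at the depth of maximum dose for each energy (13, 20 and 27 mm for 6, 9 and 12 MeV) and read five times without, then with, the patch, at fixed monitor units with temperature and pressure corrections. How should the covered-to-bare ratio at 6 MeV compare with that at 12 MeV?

If these checks gave me stable readings and a wrong conclusion, where would the error be? I'd first suspect the contact with the water. The wrapped patch could push water aside, replacing material above the chamber instead of adding to it, and five repeats would never reveal that.

How much could that hide? Wet collagen is roughly water-equivalent or less dense, so the effective depth changes by at most about a millimetre, whether water is displaced or not. The chamber sits at dose maximum, where the curve is flat. I'd roughly estimate a few tenths of a percent at 6 MeV and less on the broader 12 MeV peak. Hiding several percent would take a much thicker layer or a steep gradient, so displacement doesn't change my expectation.

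That flatness does limit what I could conclude. A submillimetre loss of range could go unseen, and checking it would need a reading on the distal falloff.

I expect both covered-to-bare ratios to be essentially 1.00, probably within about 0.5%. Any real departure should be slightly larger at 6 MeV, but the difference between energies will probably be comparable to the measurement's repeatability.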